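In young male Sprague Dawley rats of the ApoE em1Sage knockout line, a Paigen diet with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid causes sudden death within about two weeks. These rats lack ApoE, a protein that clears blood lipids, and the diet is meant to promote arterial plaque. Feeding it from eight weeks of age can instead cost the whole cohort. Results differ between labs, so check survival in your own rats.

Males whose ApoE is fully replaced by the defective human variant ApoE2 also die, within three weeks. Wild-type males and those with human ApoE3 or ApoE4 survive four months on the diet. Routine monitoring suits them, but their survival does not show that it is safe for knockouts.

The deaths come from combining this diet with absent or defective ApoE. Fat is a possible trigger, although cholesterol or cholic acid could be responsible. Dead knockouts have fluid throughout their lungs, which may be the cause of death or a consequence of it.

If mild arterial disease is enough, keep knockout and ApoE2 rats on a normal diet, with 10% of calories from fat and no cholesterol or cholic acid. This avoids the early deaths and needs no survival pilot. At six months old, these rats have high blood lipids and mild lesions at the aortic root, but no obvious plaque along the aorta. About half of ApoE2 rats develop scarred liver nodules regardless of diet.

If you need more disease, check the diet first. Do this also for females, other ages, other knockout lines and LDL receptor knockout rats, where neither harm nor safety is established.

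1. Look for your own lab's survival records matching your line, sex, age, diet and study length. If they show good survival, proceed with monitoring. If they show diet-related deaths, change diets. The first alternatives to try are a Paigen diet with 15% fat or a Western diet without cholic acid, and both need the same check.

2. Without matching records, feed your chosen diet to three or four rats of your study genotype for at least four weeks, beside matched rats on normal diet. Check breathing and activity twice daily under approved humane endpoints, but do not count on warning signs.

3. If any die or show distress, stop the diet, euthanize those reaching endpoints and necropsy casualties promptly. Then use normal diet or pilot a milder recipe.

4. If all stay well, rarer or later deaths remain possible, so start the main study with continued monitoring and normal-diet controls for each genotype.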